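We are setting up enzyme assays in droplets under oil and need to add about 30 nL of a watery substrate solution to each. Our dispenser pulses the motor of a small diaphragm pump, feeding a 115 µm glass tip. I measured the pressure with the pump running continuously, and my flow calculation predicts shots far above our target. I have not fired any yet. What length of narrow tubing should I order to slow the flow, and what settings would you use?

The standard move is to size a restrictor from Poiseuille's law and run gently for longer, but that assumes steady pressure throughout the shot. Your pump must first spin up and pressurize the line, so the calculation can greatly overestimate a short pulse. Running gently also tends to double the smallest repeatable dose, probably because the pump is slow to overcome capillary pressure at the tip.

Hold off on the order and try the bare needle at maximum pressure for 10 ms. Shoot several drops of substrate into oil next to a scale and obtain volumes from V = πd³/6. Your target corresponds to a diameter of about 385 µm.

Cut the duration in 1–2 ms steps until shots drop out or become uneven, and explore upward too. Fit volume against time over the stable range, with an intercept, and choose the duration for 30 nL if it falls inside. Your target is plausible but near the likely floor, which is poorly known across devices. Confirm it with fresh drops, expecting roughly 15% scatter.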